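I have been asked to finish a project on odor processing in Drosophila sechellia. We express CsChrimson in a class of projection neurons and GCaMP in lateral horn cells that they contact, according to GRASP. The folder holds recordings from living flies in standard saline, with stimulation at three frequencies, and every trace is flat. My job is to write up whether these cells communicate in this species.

Every recording was made with inhibition intact, which can hide a real input at any stimulation frequency. Before writing "nonfunctional," I will bathe the brain for 15 minutes in 150 µM picrotoxin plus 50 µM CGP54626, then stimulate again in the drugs while imaging the contacted dendrites. I will also try 300 µM picrotoxin, since these doses come from one melanogaster connection. Disinhibited cells become spontaneously active, so flies without retinal get identical treatment. Only light-locked responses missing from those controls will count, and I will report the saline result alongside.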